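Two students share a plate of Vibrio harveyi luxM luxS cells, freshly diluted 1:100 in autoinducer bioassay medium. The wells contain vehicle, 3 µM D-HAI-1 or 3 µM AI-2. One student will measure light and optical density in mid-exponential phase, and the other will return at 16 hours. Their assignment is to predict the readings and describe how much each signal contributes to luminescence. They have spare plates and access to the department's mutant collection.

Question 1. If the early AI-2 reading is set to 1,000, what should they predict for HAI-1?

Answer. They should predict about 1. A guess of several hundred assumes that each signal supplies a sizeable share of the light. In fact, the receptors share a relay, empty ones keep phosphorylating it, and bound ones are only partly inhibited. With no AI-2 and little CAI-1, LuxR remains too low for much light. The appropriate comparison is the dark luxS cqsA mutant, which makes only HAI-1. Effects on exoprotease or isolated kinases cannot supply the light ratio.

Question 2. Would bright HAI-1 wells at 16 hours show that this signal is sufficient?

Answer. They would not. Listing the intact synthases reveals CqsA, whose product, CAI-1, accumulates around stationary phase. The later student may be measuring two signals, so the readings should not be pooled. The CAI-1 explanation is plausible but unconfirmed, and results are mixed between laboratories. The students should check it by assaying culture fluids over time with a CAI-1 reporter and by giving HAI-1 to a triple synthase mutant with and without a CAI-1 source. They should not apply the early ratio to overnight cultures, spent-medium additions or receptor mutants.

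Question 3. How can they reveal the early contribution of HAI-1?

Answer. They should combine the signals in a grid, each at 0, 0.1, 0.25, 1, 5 and 25 µM, and read in mid-exponential phase. For every well, they calculate R = (light − blank)/optical density. Synergy means that R(both) is greater than R(HAI-1) + R(AI-2) − R(vehicle). Since AI-2 saturates around 5 µM, the place to look is 0.1–0.25 µM AI-2. There, 0.1 µM HAI-1 can roughly double the output, and higher doses should add little. This boost also confirms that their D-HAI-1 is active, whereas the L-isomer would do essentially nothing.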